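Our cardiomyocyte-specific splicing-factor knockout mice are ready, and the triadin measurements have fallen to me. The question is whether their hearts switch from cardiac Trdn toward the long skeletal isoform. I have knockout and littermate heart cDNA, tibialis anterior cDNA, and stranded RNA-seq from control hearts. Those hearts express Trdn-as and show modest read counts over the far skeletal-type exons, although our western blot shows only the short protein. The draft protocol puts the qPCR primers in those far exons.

Reads over skeletal-type exons with no long protein are what catch my eye. In mouse heart the Trdn-as promoter works in both directions, and its sense product is a non-coding RNA with an unannotated first exon joined to those very exons. The draft primers would amplify it too. Its share hasn't been quantified, but it could be most of the control signal, which would make a real switch look small.

I'll find where sense coverage resumes beside the promoter and keep my forward primer upstream of it. The product should run from shared sequence around exon 8 into skeletal exons 9–10, excluding the cardiac end. It must require splicing, since Trdn-as reaches exon 8.

As a check, I'll run the draft pair alongside and calculate Q = E^(Cq of tibialis − Cq of heart) for each, with E being the amplification factor per cycle. A large distal excess would point to the internal start, which I can confirm by 5′ RACE. My upstream assay may include TRISK51, so any claim about TRISK95 will wait for long-range PCR or a blot of knockout hearts.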